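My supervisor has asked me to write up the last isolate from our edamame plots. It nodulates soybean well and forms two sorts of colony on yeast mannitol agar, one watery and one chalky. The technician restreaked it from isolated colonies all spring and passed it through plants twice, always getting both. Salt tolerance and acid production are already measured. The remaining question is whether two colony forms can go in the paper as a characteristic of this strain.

Before I say "this strain," I need to know that there is only one. An isolated colony could have started from two bacteria holding together, and a nodulator can share its nodule with a passenger. More streaks or plant passages could simply preserve the pair. I will work as though it is mixed.

First, I will grow at least three independent cultures for BOX-PCR. Clearly conflicting patterns would strengthen my suspicion, while one stray band would hardly count.

Second comes the part that matters most. One colony goes into buffer with sodium deoxycholate for a timed five minutes at maximum vortex speed. I lack a tested concentration, and I do not know that detergent beats shaking alone, so I will run a dilute series beside plain buffer. I will proceed only with a concentration that leaves watery and chalky types alive. Poisoning one would give deceptively clean plates.

Third, I will plate dilutions and wait a week or more before picking several of each type. Fast growers show in roughly two days, but bradyrhizobia take five or longer.

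Fourth, I will regrow every pick and look for one morphology and a consistent fingerprint.

Fifth, each line goes onto its own soybeans, alongside uninoculated controls. A pure nodulator should give back only itself. I will save lines that make no nodules, as they could be the companions.

Sixth, I will sequence 16S and support the identifications with housekeeping genes. A shared species name will not override different fingerprints. Any surprising nodulator gets checked for nodC and nifH.

If I end up with true-breeding, genetically distinct lines, the paper describes co-isolated strains, and I redo salt tolerance and acid production for each. If they match genetically, and especially if dispersed cells keep giving both forms, I can discuss dimorphism. Until then, I can claim only two colony types of unresolved purity.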